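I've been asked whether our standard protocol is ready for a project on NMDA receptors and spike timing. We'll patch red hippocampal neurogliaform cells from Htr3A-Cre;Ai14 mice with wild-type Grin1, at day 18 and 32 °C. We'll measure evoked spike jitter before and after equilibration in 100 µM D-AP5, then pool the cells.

Pooling by colour makes me pause, because an intervention that skips some cells leaves normal responders hiding its effect. With this driver and floxed Grin1, only about a quarter of red neurogliaform cells lose all synaptic NMDA current, and half keep NMDA/AMPA ratios above 1. That cross needs every cell classified, with escapers serving as controls.

But that problem requires receptor loss to depend on Cre. Our Grin1 isn't floxed, and Cre only helps me find the cells. The block comes from a saturating antagonist that bathes them all, so there is no deletion to escape.

The protocol is ready. I'll record the baseline, wash in AP5, and pool the paired differences.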